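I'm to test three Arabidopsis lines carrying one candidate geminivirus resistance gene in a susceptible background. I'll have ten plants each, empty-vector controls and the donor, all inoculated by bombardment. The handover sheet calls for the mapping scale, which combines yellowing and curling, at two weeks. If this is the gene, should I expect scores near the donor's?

That scale makes one number from two observations. If only one improves, the other will drag the result back towards no effect. I remember this from sequence-learning tasks: people slow down when the sequence changes but soon adapt, so a whole-block average probably understates the first disruption.

My equivalent of those later trials would be a lingering symptom. One gene can clear most yellowing and leave tenfold less virus, or better, while curling hardly changes. So I might see poor scores and wrongly reject it.

I'll score the two symptoms separately and blind, on days 10, 14 and 28, and run viral qPCR. My benchmark will be the empty-vector plants. Less virus and one milder symptom, repeated across independent lines, will count as resistance.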